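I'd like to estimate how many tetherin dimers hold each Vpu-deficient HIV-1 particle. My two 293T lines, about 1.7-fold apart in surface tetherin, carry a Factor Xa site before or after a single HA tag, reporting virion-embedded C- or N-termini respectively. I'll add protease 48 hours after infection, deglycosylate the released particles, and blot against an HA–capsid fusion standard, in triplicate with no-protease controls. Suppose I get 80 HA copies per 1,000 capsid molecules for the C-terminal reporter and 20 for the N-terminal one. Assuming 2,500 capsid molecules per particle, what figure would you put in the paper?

The conversion starts from one HA tag per monomer and two per dimer. At 2,500 capsid molecules per particle, the C-terminal reporter gives 200 HA copies, or 100 dimers, and the N-terminal reporter gives 50 copies, or 25 dimers. Cleavage releases particles held in either orientation, but each construct leaves its tag on the particle for only one. The two counts should therefore be added, giving 125 dimers.

That sum combines different proteins in different lines, so intrinsic differences between the constructs could affect it. Both retain the same anchors, however, and differ in where the cleavage site lies relative to the tag, which gives little reason to expect a fourfold difference in incorporation. The known expression difference is also too small to explain it. If incorporation scales with surface level, correcting for 1.7-fold leaves a C-terminal preference of roughly 2.4- to 7-fold, depending on which line expresses more. Rescaling either count to the other line gives totals of roughly 85 to 195. This limits the precision without changing the order of magnitude.

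A second possibility is that some dimers link two virions, leaving both ends in particles and so being counted by both reporters. The overlap cannot exceed the smaller count, so even the extreme case would only lower the number of distinct dimers from 125 to 100 per particle.

The figure to report is about 125 tetherin dimers per trapped particle, or on the order of a hundred, comprising about 100 with their C-termini and 25 with their N-termini in the virion. It should be described as an average for protease-released particles from these lines, assuming 2,500 capsid molecules each, with the expression difference stated. The minimum number needed to hold a particle could be lower.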